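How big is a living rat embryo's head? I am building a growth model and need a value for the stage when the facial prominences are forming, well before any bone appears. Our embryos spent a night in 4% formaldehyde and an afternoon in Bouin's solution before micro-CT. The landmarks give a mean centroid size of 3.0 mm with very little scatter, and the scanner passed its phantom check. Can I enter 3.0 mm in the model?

Entering 3.0 mm would probably make your model head much too small. A phantom checks the scanner, and embryos that all shrink alike still cluster tightly.

Bouin's can remove 26–27% of linear size from embryonic day 10.5 mouse heads, exceeding the customary 10–20% allowance. Fresh size equals measured size divided by the fraction retained, so your provisional value is 3.0 / 0.735, or roughly 4 mm. Take no cube root, because centroid size is already linear. Report the measurement and factor with that estimate.

This mouse factor rests on thin evidence, and labs disagree, so check it in rats. Photograph stage-matched embryos submerged in one resting position when fresh, after fixation, and after scanning. Place identical landmarks, then divide the final mean centroid size by the fresh mean. Use that ratio in place of 0.735.

For new material, consider formaldehyde–glutaraldehyde mixtures, which cost mouse heads only about 2–8%. If your model also needs shape, test that separately, since a head can keep its size yet deform when scanned in air.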